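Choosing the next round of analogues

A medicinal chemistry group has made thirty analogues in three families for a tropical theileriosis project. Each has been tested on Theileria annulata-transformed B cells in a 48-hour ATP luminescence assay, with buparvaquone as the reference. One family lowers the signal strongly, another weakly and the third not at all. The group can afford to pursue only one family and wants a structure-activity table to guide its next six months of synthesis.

A structure-activity table guides chemists toward whatever its activity column measures. Here that is mainly host ATP, so optimizing it may simply produce compounds more toxic to bovine cells. It may also eliminate the best family. Transformed leukocytes can grow at their usual rate for days while a compound lowers their parasite burden roughly as much as buparvaquone does. The third family's antiparasitic activity is therefore still unknown.

Before ranking anything, rebuild the column from parasite counts for all thirty analogues.

1. Expose infected cells to each analogue, starting at 10 µM for 48 hours. Include vehicle and buparvaquone at 50 ng/mL.
2. Label DNA with DAPI and parasite nuclei with a marker such as H3K18me1. Add a schizont surface marker if available.
3. Determine host numbers and parasite nuclei per host cell, examining at least 50 cells per condition in three experiments. Percent infection is inadequate because a cell with a shrunken schizont still counts as infected.
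4. Compute activity as 1 − (nuclei per treated cell / nuclei per vehicle cell), and plot it against host count relative to vehicle.
5. Accept reductions that exceed control variation, for example by lying three standard deviations from vehicle. Host inhibition is never a requirement.
6. Label hits with normal host counts as host-sparing. Test those that deplete both partners on uninfected cells.
7. Retest at lower concentrations and in another infected line, verifying by DAPI or surface staining that the schizont itself is smaller.

Choose the family on confirmed parasite reduction and selectivity, keeping ATP as a separate column describing the host. Soft-agar assays can add information, since colony formation may fail while ordinary growth persists.

Evidence for host-sparing activity is narrow and comes from culture, so only these counts can show whether the third family has it. Even a positive result would not establish cure or efficacy in cattle. Nor would it justify designing against a parasite protein, because the compound could work through a host process such as autophagy.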